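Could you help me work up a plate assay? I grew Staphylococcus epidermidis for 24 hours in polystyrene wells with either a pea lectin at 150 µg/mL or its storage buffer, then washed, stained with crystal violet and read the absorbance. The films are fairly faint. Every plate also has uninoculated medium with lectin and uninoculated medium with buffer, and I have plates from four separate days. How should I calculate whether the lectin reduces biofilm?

Plot all four groups raw, then subtract the uninoculated buffer mean from both sets of cultures. Test lectin cultures minus buffer cultures across your four days.

Report uninoculated lectin minus uninoculated buffer separately, as an interference control. Avoid using those lectin wells as a blank, because added protein can cause more staining without bacteria than with them, and subtracting that signal can create false inhibition. If they clearly outstain the lectin cultures, they cannot represent those cultures' background. If treated and buffer cultures match, report no detectable change in staining and disclose any interference.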